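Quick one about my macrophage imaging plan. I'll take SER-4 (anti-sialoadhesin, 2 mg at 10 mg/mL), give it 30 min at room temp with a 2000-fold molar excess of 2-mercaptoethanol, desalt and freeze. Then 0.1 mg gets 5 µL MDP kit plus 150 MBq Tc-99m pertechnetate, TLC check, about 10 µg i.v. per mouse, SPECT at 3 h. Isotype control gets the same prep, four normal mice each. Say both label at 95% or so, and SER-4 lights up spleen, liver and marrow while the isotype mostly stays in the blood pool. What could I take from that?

During its half hour in mercaptoethanol, the antibody loses some exposed interchain disulfides, while its buried domain disulfides largely survive and noncovalent contacts hold the chains together. Desalting removes the reductant, and prompt freezing slows reoxidation. On thawing, its thiols accept tin-reduced technetium from MDP. Substantial reoxidation would show as poor labelling, and substantial loss of binding would leave SER-4 circulating like the isotype. Neither fits the supposed result.

The antibody could instead aggregate, or be accompanied by technetium colloid. This deserves thought because both go to liver, spleen and marrow, and simple TLC can count them as labelled protein. However, they would have to carry most of the activity in the SER-4 preparation while sparing an identically treated isotype. That is unlikely, and size-exclusion analysis would check it.

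Once injected, the antibody passes within minutes through sinusoids and the splenic marginal zone, where sialoadhesin-bearing macrophages are readily accessible. Roughly 70 pmol can be captured quickly, so three hours is ample. The isotype meets the same Fc receptors and leaky vessels, yet keeps circulating.

The reasonable reading is that labelled SER-4 retains binding and targets accessible sialoadhesin in normal spleen, liver and marrow. Brightness reflects delivery as well as antigen abundance, so it is not a macrophage count, and uptake at inflamed sites remains untested. Blocking with excess unlabelled SER-4, or using sialoadhesin-deficient mice, would make the attribution firmer.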